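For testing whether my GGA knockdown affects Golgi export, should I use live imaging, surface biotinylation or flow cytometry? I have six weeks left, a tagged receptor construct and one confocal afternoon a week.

I'd use flow cytometry, provided the tag is extracellular or you have an ectodomain antibody. It gives you three independent repeats within six weeks and lets you gate on matched expression.

Measure a synchronised wave of arrival, since steady-state surface levels also reflect endocytosis and recycling. Use RUSH if your construct already has it. Otherwise, about 72 h after siRNA, hold cells at 20°C for 2 h to accumulate cargo in the trans-Golgi network, then release at 37°C with cycloheximide. Sample at 0, 15, 30, 60 and 90 min, detach with EDTA and stain unpermeabilised on ice. Compare the rise in surface to total signal, including a brefeldin A control added before the block. Blocking existing surface receptor with unlabelled antibody before release lowers the background.

Run control and knockdown with and without nocodazole (10 µM, from 4 h before release onward), checking that controls still export. Microtubule-dependent tubules can carry apparently unsorted cargo out at normal speed when AP-1 is lost, and might do so without GGAs. A delay only in nocodazole suggests this bypass, without measuring the GGAs' share of normal traffic.

Spend week one piloting this and blotting for knockdown, bearing in mind that the three GGAs can compensate for one another. Use the confocal afternoons on fixed coverslips stained for TGN46, to show that delayed receptor really is in the Golgi. If export looks normal, look live for excess receptor-bearing tubules without nocodazole.

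Biotinylation is the fallback if you have no extracellular epitope, though it's more laborious and noisier. Live imaging is better if your receptor mainly travels to endosomes, as many GGA cargoes do. In that case, measure loss of Golgi fluorescence, again with and without nocodazole, because surface staining could miss the defect.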